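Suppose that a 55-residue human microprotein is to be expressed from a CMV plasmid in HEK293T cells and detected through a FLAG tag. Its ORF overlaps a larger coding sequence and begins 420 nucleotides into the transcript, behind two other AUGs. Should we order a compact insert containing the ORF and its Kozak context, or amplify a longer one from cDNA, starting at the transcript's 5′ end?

The options differ in how much of the start codon's natural setting they preserve. Trimming assumes that everything needed for initiation lies within a few bases of the start. Sometimes more distant sequence matters too, and when it is removed, more ribosomes pass the start without using it. The mechanism is unknown.

The compact insert is attractive because it eliminates two competing AUGs, but it also eliminates some 400 nucleotides of untested sequence. It could give abundant mRNA and no visible protein, and the ORF would then be wrongly dismissed as untranslated. Many small ORFs do express alone, and the evidence for this failure is confined to one gene.

The longer insert is nevertheless the better starting point, because a native leader can promote expression enough to outweigh its upstream AUGs. Clone it, and derive from it both the compact version and a full-length version with the two AUGs mutated. Compare protein and mRNA from all three after plasmid transfection. Transfected mRNA may understate the leader's advantage, and cell-free translation may favour the short construct. Keep the intact leader for studying regulation, and try the AUG-free one for yield.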